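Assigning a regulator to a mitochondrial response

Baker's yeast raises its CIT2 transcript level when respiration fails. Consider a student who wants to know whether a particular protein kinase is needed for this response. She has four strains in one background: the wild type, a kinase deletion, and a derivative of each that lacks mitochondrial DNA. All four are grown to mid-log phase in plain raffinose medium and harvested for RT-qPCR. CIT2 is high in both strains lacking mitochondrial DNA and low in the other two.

The usual approach is to compare the response in the mutant with that in the wild type, and to call the regulator dispensable if the response survives. Its weakness appears when a reactive chemical supplies the stimulus. Such a compound may activate the promoter by a second route, which keeps expression high after the true relay has been deleted. Cyanide does this at AOX2 in Candida albicans, so cyanide experiments need comparison with selective inhibitors and with cells lacking the target complex.

Here, respiration was removed genetically and nothing was added to the cultures. There is no compound that could have a second action, and the ordinary comparison is appropriate.

1. Grow independent cultures of all four strains and harvest them at the same density, since growth phase affects metabolic genes.

2. Normalize CIT2 to reference transcripts that are stable across the strains. Convert cycle differences to one linear scale, using the same calibrator throughout.

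3. Find the wild-type response by subtracting expression in the respiring wild type from expression in its derivative without mitochondrial DNA.

4. Make the same subtraction for the two kinase deletion strains. Using their own baseline prevents a change in resting expression from being mistaken for a change in the response.

5. Divide the mutant response by the wild-type response, and report the ratio with its variation among biological replicates. A value near one means that the response is retained, while a value near zero means that it needs the kinase.

If the ratio is near one, as the student's readings suggest, she can conclude that the kinase is not required for the rise in CIT2 caused by loss of mitochondrial DNA in this medium. She needs no inhibitor panel to support that statement.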